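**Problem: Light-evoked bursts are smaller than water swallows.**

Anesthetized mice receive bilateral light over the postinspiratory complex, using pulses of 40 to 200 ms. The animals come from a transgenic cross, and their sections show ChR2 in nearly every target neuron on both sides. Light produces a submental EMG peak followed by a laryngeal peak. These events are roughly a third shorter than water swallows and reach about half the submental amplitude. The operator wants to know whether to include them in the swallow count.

Expression in these mice is nearly complete on both sides, which removes the main reason to distrust a paired burst. When a viral injection reaches few neurons and favors one side, light can produce a swallow lookalike in which the larynx peaks first and both bursts stay within the pulse and stretch with it. That association is provisional, but it warrants an extra scoring category in poorly transfected animals. This line has no such gaps in coverage, and the peaks arrive in the normal order. Ordinary scoring applies.

**Likely cause:** Swallows triggered by light are often briefer and weaker than those triggered by water. The difference described is within the expected range.

**What to do:**

1. Rectify and smooth both channels, using identical settings for light and water trials. Mark the onset, peak, and end of each burst.
2. Take each animal's water swallows as the reference for sequence, with the submental peak preceding the laryngeal peak.
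3. Score a swallow when that sequence appears and runs to completion after a short pulse ends. Its duration should be similar across pulse lengths.
4. Score mainly laryngeal activity that follows the light as laryngeal activation, and score trials without evoked activity as no response. Review unclear traces by eye.
5. Set detection thresholds relative to baseline noise. Remove any rule requiring the amplitude or duration of a water swallow, because it will discard real events.
6. Divide swallows by pulses delivered for each animal and pulse length. Break the results down by respiratory phase, since swallows come most readily during inspiration and just afterward.
7. Report amplitude and duration as separate measurements alongside the water values.

**Resolution:** Include the smaller events in the swallow count. Their size gives no reason to add a response class, exclude animals, or repeat the recordings.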